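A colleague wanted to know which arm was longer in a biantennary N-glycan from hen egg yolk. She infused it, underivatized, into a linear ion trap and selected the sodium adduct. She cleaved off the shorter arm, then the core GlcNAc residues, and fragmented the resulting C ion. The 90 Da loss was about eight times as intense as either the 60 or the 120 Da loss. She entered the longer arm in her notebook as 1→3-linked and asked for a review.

A hasty call from the tallest peak would mistake a 6-arm for a 3-arm if the ion had been made by removing the 3-arm last. That route shifts the 1→6 losses of 60, 90 and 120 Da from about 5:3.5:1 to about 4:6:1. Her final cleavage removed the core, however, so that shift does not arise, and a 1→6 linkage would have put the 60 Da loss on top. Her 90 Da loss comfortably clears the fivefold margin required for 1→3. The entry stands as written.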